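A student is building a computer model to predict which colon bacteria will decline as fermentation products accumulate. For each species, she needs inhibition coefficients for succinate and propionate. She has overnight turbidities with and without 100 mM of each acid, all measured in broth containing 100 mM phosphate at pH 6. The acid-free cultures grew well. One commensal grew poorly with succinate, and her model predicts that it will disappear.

**1. Do her measurements justify that prediction?**

They do not yet justify it. Her coefficient describes succinate combined with concentrated phosphate. A buffer can be harmless by itself yet make a neutral or mildly helpful acid strongly inhibitory. Healthy acid-free cultures cannot exclude this, so even the coefficient's sign could be wrong.

**2. What should she measure before fitting coefficients?**

She should grow each species with each acid, and with neither, at 0, 10, 50 and 100 mM phosphate. She needs three independent cultures, blanks, and initial and final pH. At each level, she calculates R = blank-corrected turbidity with acid / blank-corrected turbidity without acid. Fitting turbidity against acid, phosphate and their interaction then tests for dependence on the buffer.

**3. Which values belong in the model?**

She should use R from the weakest buffer that limits drift to 0.2–0.3 pH units, provided neighboring levels agree. Otherwise, she should present predictions for each level alongside final pH, because drift may contribute. Evidence for this interaction is limited, so she must check each species and modeled pH rather than borrow a correction factor.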